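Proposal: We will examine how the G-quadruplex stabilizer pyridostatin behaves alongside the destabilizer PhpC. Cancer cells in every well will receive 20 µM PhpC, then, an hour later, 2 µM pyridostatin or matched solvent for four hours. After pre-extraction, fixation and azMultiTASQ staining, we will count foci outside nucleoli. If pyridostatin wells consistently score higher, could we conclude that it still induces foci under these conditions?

Review: Bright nucleoli might distort the counts, but they are excluded. I paused longer over the use of an opposing drug, since one that shifts the signal unaided will confound any comparison between wells with and without it. PhpC can do this here, unexpectedly raising counts, especially in the cytoplasm. That can conceal suppression when the combination is judged against stabilizer alone.

Such confounding needs unequal PhpC exposure, and these wells all receive the same. The solvent wells already provide the proper baseline.

I support the ordinary two-group comparison, paired by independent experiment, with each compartment reported separately. A reproducible increase would justify the stated conclusion that pyridostatin still induces foci in the presence of 20 µM PhpC. No further arm is needed for that claim.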